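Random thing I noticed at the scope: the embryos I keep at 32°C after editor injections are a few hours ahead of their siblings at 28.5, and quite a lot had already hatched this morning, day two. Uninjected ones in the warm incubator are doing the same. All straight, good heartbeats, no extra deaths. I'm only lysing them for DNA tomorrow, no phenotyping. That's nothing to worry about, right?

Right, that's normal. Zebrafish develop roughly 20% faster at 32°C than at 28.5°C, so by day two they can easily be several hours ahead. Hatching normally falls between 48 and 72 hours anyway. Your uninjected embryos are doing the same, and everything looks healthy, so temperature explains it.

Go ahead and lyse tomorrow as planned. The stage difference won't matter for genotyping, and hatching saves you dechorionating. Just remove the empty chorions and refresh the medium today, since warm dishes foul and evaporate faster.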